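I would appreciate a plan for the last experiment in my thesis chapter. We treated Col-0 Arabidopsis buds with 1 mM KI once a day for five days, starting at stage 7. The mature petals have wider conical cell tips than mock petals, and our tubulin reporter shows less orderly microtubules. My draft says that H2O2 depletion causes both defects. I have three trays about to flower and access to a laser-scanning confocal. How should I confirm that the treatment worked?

Measure superoxide alongside H2O2, and expect the KI petals to be brighter for superoxide. H2O2 appears to restrain superoxide accumulation, although the mechanism in petals is unknown. A peroxide stain alone could therefore seem to confirm your draft while missing a second explanation.

1. Assign plants from every tray to mock, 1 mM KI or 5 mM n-propyl gallate, a superoxide scavenger. Keep your dosing schedule.
2. Harvest at stage 14, when both signals normally peak. Share sibling petals between two stains made in 50 mM phosphate buffer at pH 7.4.
3. Give one set 30 minutes in 40 µM dihydroethidium (DHE) for superoxide. Use 514 nm excitation and 520–600 nm detection.
4. Give the other 30 minutes in 10 µM CM-H2DCFDA for H2O2, followed by three buffer washes. Use 488 nm excitation and 500–570 nm detection.
5. Adjust DHE gain on KI petals, since a setting based on mock may saturate. Adjust CM-H2DCFDA gain on mock. Inspect the remaining groups, then leave the settings alone.
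6. Image the middle of the adaxial blade, avoiding the flat basal cells.
7. Remove background and calculate treated intensity over mock intensity for each dye. KI should give less than one for CM-H2DCFDA and more than one for DHE. Propyl gallate should bring DHE below one.

Other groups have had mixed outcomes, and the apparently large rise is supported only by images, so let your own ratios establish its direction and size. Treat them as relative, because neither dye is fully specific.

If DHE rises, revise the chapter to say that KI shifts the balance of reactive oxygen species, and that either change or both could underlie the defects. A sensible but untested follow-up is to titrate propyl gallate into the KI treatment until DHE matches mock, then see whether the defects remain. Do not overshoot, because removing superoxide also widens tips.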